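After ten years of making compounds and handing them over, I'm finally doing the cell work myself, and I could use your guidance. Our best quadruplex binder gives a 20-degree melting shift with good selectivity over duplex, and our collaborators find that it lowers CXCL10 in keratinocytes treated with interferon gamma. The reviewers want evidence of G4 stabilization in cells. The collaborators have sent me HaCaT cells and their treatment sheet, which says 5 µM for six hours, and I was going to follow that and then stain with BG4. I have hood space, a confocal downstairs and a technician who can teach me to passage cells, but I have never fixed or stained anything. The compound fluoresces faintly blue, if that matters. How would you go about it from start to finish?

I'd keep their conditions, but practise the staining once on untreated cells. Seed about 50,000 cells per coverslip in a 24-well plate. The next day, treat with vehicle or compound, each with and without interferon gamma on your collaborators' schedule. Include pyridostatin (10 µM, 24 hours) as a positive control. Make compound versus vehicle without interferon your main comparison. In macrophages, LPS activation can prevent a ligand's BG4 increase, and your interferon wells will show whether anything similar happens here.

Fix in 4% paraformaldehyde for 10 minutes in a fume hood, permeabilize in 0.5% Triton X-100 for 10 minutes, and block in 3% BSA for an hour. Apply FLAG-tagged BG4 at the supplier's dilution, rabbit anti-FLAG (about 1:800), then Alexa Fluor 568 anti-rabbit (1:500), each for an hour at 37 °C. Wash three times in PBS between steps, and never let coverslips dry.

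The blue fluorescence could contaminate DAPI, so use a far-red nuclear stain such as DRAQ5 before mounting in antifade. Include no-BG4, DNase-treated and unstained compound-only coverslips.

Collect z-stacks at 63x with identical settings. Count foci in at least 100 nuclei per condition using Fiji, and compare the means of three independent experiments.

If only pyridostatin works, try 2 to 24 hours and several doses, and check whether your compound competes with BG4 on a folded oligonucleotide. More foci would answer the reviewers, though claiming stabilization at CXCL10 itself needs BG4 ChIP-qPCR or CUT&Tag.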